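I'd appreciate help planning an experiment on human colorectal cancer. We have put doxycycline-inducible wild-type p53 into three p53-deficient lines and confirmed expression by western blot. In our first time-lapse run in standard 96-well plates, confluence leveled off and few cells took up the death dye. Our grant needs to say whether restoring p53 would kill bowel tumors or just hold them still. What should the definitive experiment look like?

Build it around embedded colonies, and repeat the plates alongside them. In Kras-driven mouse lung cancer cells, plastic can conceal the p53-driven apoptosis that Matrigel and tumors support. More plate replicates could simply repeat a misleading answer. Results vary between groups, and some cells die readily on plastic, so you need to test this in your colorectal lines.

Start with about 5,000 cells per chamber in three parts cold Matrigel to two parts medium. Set the gels at 37°C, cover with medium, and allow roughly 48 hours for colonies to form. Apply your validated doxycycline dose or vehicle to both formats, including parental cells as toxicity controls.

Try 72 hours as the first endpoint. Stain undisturbed gels with calcein AM and ethidium homodimer, collect image stacks, and compute dead / (live + dead). Use companion wells for cleaved caspase-3 and EdU.

Claim apoptosis if both death readouts increase over their own format's vehicle, provided death isn't limited to large colony centers. Show both formats in the grant, and propose confirmation in tumors.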